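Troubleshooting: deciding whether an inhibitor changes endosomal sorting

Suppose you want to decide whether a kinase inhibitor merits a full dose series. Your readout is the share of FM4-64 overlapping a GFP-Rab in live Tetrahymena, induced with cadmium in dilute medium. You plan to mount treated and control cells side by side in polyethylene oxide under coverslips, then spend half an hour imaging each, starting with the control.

The usual approach is to measure every cell that holds still, but here that compares younger control slides with older treated ones. Mounted cells can develop apparent multivesicular phagosomes that concentrate FM4-64. They affect more cells over time and are conspicuous in polyethylene oxide, though the evidence is qualitative. They reduce overlap if they lack the Rab and can increase it if they carry it, which could imitate or hide a drug effect.

Stagger the mounts, image early, examine the dye channel and keep a record of slide age. For each condition, leave half the labeled culture swimming. Compare 30–50 cells on the aging slide with as many freshly mounted cells at about 10, 30 and 60 minutes.

Rare structures need no special sampling. Equally common ones call for unlabeled, uninduced and polymer-free controls. Keeping only cells with few or none is a fallback of unproven accuracy that could erase a real drug response.

If the structures build up only on aging slides, first try replacing slides sooner, and base the dose-series decision on young slides of matched age.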